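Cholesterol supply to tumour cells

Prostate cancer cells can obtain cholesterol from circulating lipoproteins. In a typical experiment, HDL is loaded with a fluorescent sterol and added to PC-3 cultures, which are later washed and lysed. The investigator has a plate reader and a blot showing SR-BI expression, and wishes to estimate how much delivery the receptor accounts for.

Select a tracer that depends on its carrier, such as 21-methylpyrenyl-cholesterol, before considering sample size. The familiar 22-NBD-cholesterol barely associates with lipoproteins and can leave SR-BI undetected at any level of replication. With bile salt micelles and Caco-2 cells, the inhibitor BLT-1 should lower pyrene uptake by more than 60%, yet leave NBD near 100% of vehicle.

Compare delivery in serum, recombinant albumin and carrier-free medium. Suspect nonspecific entry if albumin mimics serum. Brightness is a poor guide, because even the pyrene probe enters nonspecifically without a carrier and then gives more signal than in serum.

Then pilot BLT-1 with both probes. With the pyrene tracer, expect HDL delivery to fall by roughly half and LDL delivery to be spared. Base replication on that pilot's effect and variance.

These expectations rest on little evidence, and laboratories report mixed results, so verify them in your cultures. NBD qualifies as a passive comparator only after carrier, ezetimibe and SR-BI or NPC1L1 knockdown tests. High-dose ezetimibe can reduce its uptake in Caco-2 cells, as can SR-BI deletion in mouse macrophages.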